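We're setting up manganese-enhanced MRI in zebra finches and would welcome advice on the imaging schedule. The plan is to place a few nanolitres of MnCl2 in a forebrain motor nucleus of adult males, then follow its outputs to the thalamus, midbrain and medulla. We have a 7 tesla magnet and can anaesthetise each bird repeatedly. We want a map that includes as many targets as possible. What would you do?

Start from the fact that you give a finite input and then wait, while the system is free to dispose of it. In that arrangement, the earliest responders may be the least visible at the end. Screens for genes that differentiate stem cells suffer from this: cells carrying potent genes respond within a day, then die or are outgrown before a late harvest.

Your equivalent would be a nucleus that fills promptly and loses manganese once deliveries slow. If you waited a day for the medulla's sake, you might leave it off the map.

Mouse cortex gives good grounds for that suspicion. After a tiny cingulate injection, the locus coeruleus, down in the brainstem, enhances by six hours and recedes by 24, probably because little remains at the source. The closer pallidum and nigra continue upwards, possibly fed through relays. Distance therefore makes a poor timetable, though I can't say which finch nuclei will fade. Pilot a baseline and scans at 30 minutes, 2.5, 6 and 24 hours, measuring the injection site too. Keep enough times to catch every target near its strongest.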